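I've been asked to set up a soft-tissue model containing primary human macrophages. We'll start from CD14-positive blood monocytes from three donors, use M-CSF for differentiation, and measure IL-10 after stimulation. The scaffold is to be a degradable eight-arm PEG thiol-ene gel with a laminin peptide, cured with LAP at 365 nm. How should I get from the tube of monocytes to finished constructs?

There are two operations to schedule, one that changes what the cells are and one that stresses them. Their order decides which kind of cell takes the stress. Since resilience can shift during maturation, I can't treat "cytocompatible" as a property of the recipe alone.

My instinct would be to mature the cells on plates and embed them afterwards. But THP-1 macrophages handled that way can fare badly in photocured PEG, while the monocytes do well. Radicals may be to blame, or perhaps detachment or the adhesion ligand. If primary cells behave similarly, I'd waste scarce material and might label a donor a low IL-10 producer because the cells had died.

That remains an if. The THP-1 findings differ among labs, and don't establish anything for blood-derived cells.

For THP-1, the default is to embed suspension monocytes and then give 200 nM PMA for 72 hours in the gel. I'll borrow the order, keep M-CSF as my stimulus, and split one donor's cells between the two sequences. I'll take live/dead confocal stacks 1, 3 and 7 days after casting, and compare macrophage markers with plate-grown cells. If embedding first gives good survival and proper differentiation, I'll use it for all three donors, dividing IL-10 by viable cell number.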